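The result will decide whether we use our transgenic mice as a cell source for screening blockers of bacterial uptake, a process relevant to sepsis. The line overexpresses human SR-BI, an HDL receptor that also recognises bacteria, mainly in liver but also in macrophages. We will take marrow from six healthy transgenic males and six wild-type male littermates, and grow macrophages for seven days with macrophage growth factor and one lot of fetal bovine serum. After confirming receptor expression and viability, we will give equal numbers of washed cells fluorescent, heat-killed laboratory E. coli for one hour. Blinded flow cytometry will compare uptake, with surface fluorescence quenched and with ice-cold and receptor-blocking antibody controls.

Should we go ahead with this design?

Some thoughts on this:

Overexpressing SR-BI in liver strips HDL from the circulation, so the transgenic marrow comes from an animal with altered cholesterol supply and potentially altered adrenal steroid output. Could that history masquerade as a receptor effect? It might in freshly harvested macrophages, but these cells spend seven days in the same serum lot. Even four or five divisions would dilute the original membrane material to a few percent, and lipid exchange would reduce it further. The donors are healthy, so differences in the stress response to sepsis are not being provoked. I see nothing that would magnify what remains.

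Bovine lipoproteins also bind SR-BI, and washing will leave traces that could compete with bacteria. Yet a couple of washes cut soluble material by orders of magnitude, while a bacterium presents many binding sites at once. Any effect of the receptor on membrane cholesterol during culture would also be present in the eventual screen, and acute antibody blockade helps separate it from direct uptake.

Wild-type macrophages have their own SR-BI and several other bacterial receptors, so uptake will have a substantial background. That could narrow the difference between genotypes, but the size of the antibody-sensitive increase is exactly what determines whether these cells are useful for screening. A small window would be a valid answer, and six mice per group should reveal an effect large enough to screen against.

Finally, quenching may leave some surface fluorescence, and more receptor could mean more attached bacteria. If a tenth escaped quenching, attached bacteria would need to outnumber internalised ones tenfold to match their signal. That is unlikely after an hour with active macrophages, and the ice-cold control, which permits binding but little engulfment, would expose a large residue.

None of these concerns is likely to distort the decision, given the shared culture conditions and the controls already included. I am reasonably confident that the comparison will show whether the line is a useful cell source, so go ahead as planned.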